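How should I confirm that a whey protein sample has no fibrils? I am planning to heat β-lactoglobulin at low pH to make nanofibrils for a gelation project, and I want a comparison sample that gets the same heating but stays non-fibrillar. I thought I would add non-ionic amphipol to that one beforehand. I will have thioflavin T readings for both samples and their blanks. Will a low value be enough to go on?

Put the amphipol sample under an electron microscope, with your ordinary heated sample for comparison. Dilute both, adsorb a few microlitres on glow-discharged carbon grids, negatively stain with uranyl formate, and scan several fields of each. Look for fibrils, and do not assume that little round particles are protein, since the polymer forms particles of its own.

The reason for the extra work comes from Aβ42. When its monomer is incubated at pH 9.0 with eight times its mass of non-ionic amphipol, thioflavin T hardly rises, but fibrils are easy to find. Your protein and pH are different, so the same mismatch is only a possibility for you. It would spoil your comparison, though, and a blank would not reveal it.

The polymer may keep dye off the fibrils, though that is conjecture, or it may actually reduce their mass. If you later want to say that it partly inhibits aggregation, measure the aggregated protein by a dye-free method. For now, accept the sample as your non-fibrillar comparison only if the grids bear that out.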